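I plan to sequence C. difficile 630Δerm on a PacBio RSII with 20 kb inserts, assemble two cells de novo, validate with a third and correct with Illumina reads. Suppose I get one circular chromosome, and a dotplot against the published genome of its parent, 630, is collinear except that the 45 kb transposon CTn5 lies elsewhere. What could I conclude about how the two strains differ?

Two RSII cells should give roughly 1 Gb, or around 200-fold coverage of this 4.3 Mb chromosome. Your 20 kb inserts cannot span a 45 kb element, but placing it only requires reads linking its distinctive sequence to each flank. Related transposons could confuse short reads, whereas dozens of long reads should resolve each junction and the vacated site.

The reference could instead have misplaced CTn5. That would require false joins at both ends and at the other site in a finished Sanger genome, which is much less likely than movement of an element known to excise and integrate. Junction PCR on 630 would settle it.

Resolution is the larger limit. The roughly 2.4 kb erm deletion is about 0.06% of the chromosome and easily missed on a whole-genome dotplot, while substitutions and small indels are invisible.

With the third cell supporting those junctions, you can conclude that CTn5 occupies a different site in your 630Δerm than in the sequenced 630, most likely through transposition, with large-scale organisation otherwise conserved. You cannot say when it moved or that this is the only difference. Call variants at base level, and check which genes are interrupted or restored at the two sites.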